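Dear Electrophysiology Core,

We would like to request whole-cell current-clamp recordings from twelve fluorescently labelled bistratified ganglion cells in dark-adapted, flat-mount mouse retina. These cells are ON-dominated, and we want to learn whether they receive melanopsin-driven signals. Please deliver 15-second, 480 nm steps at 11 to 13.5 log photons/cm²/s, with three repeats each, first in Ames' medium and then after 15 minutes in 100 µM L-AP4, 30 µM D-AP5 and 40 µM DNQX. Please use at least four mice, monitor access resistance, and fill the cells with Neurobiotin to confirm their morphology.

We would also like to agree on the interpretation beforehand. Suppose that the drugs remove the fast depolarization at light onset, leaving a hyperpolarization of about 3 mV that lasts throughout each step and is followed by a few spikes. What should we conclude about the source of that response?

The three drugs leave rods and cones responding to light, so a surviving response points to melanopsin only if transmission from them has really stopped. A hyperpolarization during light followed by spikes at offset is just what I would expect from a weak OFF input, which makes me question that assumption.

L-AP4 silences ON bipolar cells, but in doing so it also removes the inhibition that the ON pathway normally exerts on the OFF pathway. Meanwhile, DNQX has to compete with glutamate at OFF bipolar cell receptors, and glutamate release is high in darkness. A little transmission could therefore survive, although results differ between labs on whether it does with these drugs. Your cells are bistratified and presumably have dendrites in the OFF layer, so removing their dominant ON response could uncover a small input that was there all along. Light would withdraw tonic excitation, and darkness would restore it and trigger spikes.

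Could melanopsin produce the same sign? Its own current is depolarizing, as is the signal it would pass directly through gap junctions, so both routes are very unlikely. However, melanopsin cells can electrically drive amacrine cells, whose inhibitory output your drugs leave intact. That could give a hyperpolarization with rebound spikes. I would expect it to build slowly near threshold and linger for seconds after bright steps, whereas your response apparently ends with the light.

The fluorescent label matters too, since finding cells with visible excitation can adapt rods and melanopsin and make thresholds unreliable. Your 480 nm steps also excite rods and cones, so neither wavelength nor intensity settles the source. Access drift worries me much less, because you monitor it and it would not follow each step. Twelve cells can establish reproducibility, but an incomplete block would be reproducible too.

I would agree beforehand to read this as probable residual rod or cone input through the OFF pathway, which does not establish melanopsin input. I am moderately confident of that source. To test it, I would finish each recording by adding the kainate antagonist ACET and raising the DNQX concentration. Loss of the response would support OFF pathway leakage, while a surviving slow response would make melanopsin worth pursuing.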